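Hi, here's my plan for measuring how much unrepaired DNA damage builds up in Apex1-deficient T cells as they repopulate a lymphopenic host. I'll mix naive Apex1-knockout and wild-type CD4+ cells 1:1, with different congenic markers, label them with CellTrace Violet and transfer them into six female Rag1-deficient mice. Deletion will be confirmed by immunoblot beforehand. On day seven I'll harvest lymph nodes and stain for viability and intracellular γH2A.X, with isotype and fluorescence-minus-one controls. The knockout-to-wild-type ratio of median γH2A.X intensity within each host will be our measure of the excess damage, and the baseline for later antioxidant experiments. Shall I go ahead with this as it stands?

Co-transfer gives both genotypes the same host and staining tube, so variation between mice and staining batches is largely controlled, and six paired comparisons should reveal a substantial difference. The immunoblot addresses failed deletion, while the staining controls and viability gate deal with background and dead cells. The harder issue is whether the ratio would track unrepaired damage.

APE1 incises DNA at abasic sites. Without it, the expected lesion is an uncut abasic site, whereas γH2A.X reports kinase signalling at double-strand breaks and stressed replication forks. Abasic sites generate that signal mainly when replication runs into them, so a resting knockout cell could carry many and stain weakly. Healthy cells, meanwhile, show increased γH2A.X in S phase and mitosis.

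This would matter less if both genotypes proliferated alike, but that cannot be assumed. In Rag1-deficient hosts, some naive CD4+ cells divide slowly while others, responding largely to commensal antigens, divide rapidly and can dominate by day seven. Those are the cells most likely to arrest or die without APE1. The wild-type median could then come from cycling blasts and the knockout median from barely divided survivors, giving a ratio near or below one despite a serious repair defect, although results on whether APE1 loss lowers γH2A.X are mixed across labs. Sharing a host does not correct this. An antioxidant could also shift the ratio simply by changing proliferation or survival.

CellTrace Violet helps, but the proposed pooled median ignores it. It also records past divisions without showing current cycle phase, and the fastest cells will have diluted it beyond resolution.

As it stands, the plan carries a serious risk of understating or even reversing the difference, so the readout should change before it becomes a baseline. The transfer can stay, with a DNA-content stain added so that γH2A.X is compared within matched division and cycle gates and reported as damage signalling in surviving cells. The measure of unrepaired damage should be an abasic-site assay, such as aldehyde-reactive probe labelling, on sorted, division-matched cells of each genotype, pooling hosts if yields require it.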